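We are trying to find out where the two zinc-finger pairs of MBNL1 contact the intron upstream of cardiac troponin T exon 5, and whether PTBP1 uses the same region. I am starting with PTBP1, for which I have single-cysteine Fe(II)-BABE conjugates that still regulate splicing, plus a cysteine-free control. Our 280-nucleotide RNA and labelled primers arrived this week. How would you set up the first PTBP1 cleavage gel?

Build the gel around reactions containing 9% splicing-competent HeLa nuclear extract. People usually exclude extract for fear of quenching radicals, yet PTBP1 left alone with an intron can cut from almost any pyrimidine run. Competing nuclear proteins probably keep it off the minor runs, letting the real contacts stand out.

For the first half of the gel, mix the extract with 0.1 µM heated and snap-cooled RNA, 1 mM ATP, 20 mM creatine phosphate, 100 mM KCl, 2.5 mM MgCl₂ and 20 mM HEPES-KOH, pH 7.4. Be generous with conjugate, using both ninefold and twelvefold molar excesses. For the second half, leave out the extract, because the advantage is only qualitatively supported and needs checking on your intron.

Give everything 30–45 minutes at 30°C and 5–10 on ice. Cut for 10 more minutes on ice using 5 mM fresh ascorbic acid and 0.025% H₂O₂, then stop and extend your primers.

Equalize lanes on invariant bands and express each band relative to the matching mock-conjugated control. Score 2 or above as strong, retest 1.2–2, and continue with the half that reliably scores higher.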